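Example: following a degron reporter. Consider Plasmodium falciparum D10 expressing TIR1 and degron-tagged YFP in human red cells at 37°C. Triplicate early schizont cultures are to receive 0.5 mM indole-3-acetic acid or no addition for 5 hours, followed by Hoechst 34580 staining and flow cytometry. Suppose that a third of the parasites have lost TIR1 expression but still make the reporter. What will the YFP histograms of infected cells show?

Auxin works by bringing the degron to TIR1, which recruits the ubiquitination machinery, so parasites without TIR1 keep their reporter. Flow cytometry measures cells individually, and gating on Hoechst excludes uninfected red cells. Five hours is too short for differential growth to alter the proportions much. A single median would mostly reflect the responders and conceal the mixture.

Untreated cultures will show one bright YFP peak. Treated cultures will split into two populations, with about two-thirds of infected cells shifted to low fluorescence and about one-third remaining at the untreated position. If the shift is small relative to the peak width, that bright third will appear as a shoulder.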